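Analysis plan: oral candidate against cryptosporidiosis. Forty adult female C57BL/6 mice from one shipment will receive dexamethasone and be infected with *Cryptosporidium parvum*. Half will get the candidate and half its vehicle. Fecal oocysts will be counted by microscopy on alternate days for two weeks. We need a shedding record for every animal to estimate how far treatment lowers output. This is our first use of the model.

Mice will live four per cage, with five cages randomized to each arm. Although isolation would make animals independent, it can leave only about 60% shedding instead of over 90%, at severalfold to tens of times lower counts, giving the candidate little to reduce. Each marked mouse will therefore leave its group for only about ten minutes, to provide pellets in a clean beaker. We will compare cage averages of each mouse's log(mean count + 1), retaining nonshedders. Because the housing effect's size is uncertain, we will confirm adequate control shedding before judging efficacy.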